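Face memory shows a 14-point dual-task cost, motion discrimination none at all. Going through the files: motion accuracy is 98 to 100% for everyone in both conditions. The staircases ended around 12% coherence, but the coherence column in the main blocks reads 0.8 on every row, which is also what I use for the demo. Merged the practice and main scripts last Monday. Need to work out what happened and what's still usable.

The merge almost certainly left the demo coherence of 0.8 in force, so the main blocks ran at 80% instead of about 12%. Near-perfect accuracy says that this was really displayed and isn't just a logging error. Motion was at ceiling, so its lack of a cost tells me nothing about whether the tasks share resources.

1. I'll copy the raw data and current script before touching anything, and pause testing.

2. I'll compare the merged script with the old ones and follow coherence from the staircase to the drawing call. The likeliest fault is a demo variable that never gets reset. Otherwise, the threshold is saved under another name, or fails to load and falls back to a default. Printing the value after the staircase and at the first main trial should locate it.

3. I'll list each session's date, threshold and main-block coherence. Any sessions at their own threshold are fine. If files from before last Monday also read 0.8, the bug predates the merge. Face settings, timing and trial counts need checking for leftover demo values too.

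4. If those are sound, the 14-point face cost stands as the cost of adding an easy motion task. It can't support a claim of one-way interference or be pooled with threshold sessions. The staircase estimates should be usable, and motion reaction times are worth an exploratory look if responses were speeded.

5. I'll give the demo its own variable, log the value actually drawn, and make the script stop if main-block coherence differs from the participant's threshold. That includes checking the units, so 12% goes in as 0.12.

6. Before restarting, I'll run one full session and confirm that single-task motion accuracy lands near the staircase target.

The affected sessions need replacing to answer the original question. New participants are cleanest. If I bring people back, they'll need unseen faces and a fresh staircase, since practice lowers motion thresholds.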